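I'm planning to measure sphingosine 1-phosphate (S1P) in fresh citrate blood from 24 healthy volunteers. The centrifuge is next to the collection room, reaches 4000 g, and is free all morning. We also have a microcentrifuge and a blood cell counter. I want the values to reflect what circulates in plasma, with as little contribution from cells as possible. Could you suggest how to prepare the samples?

Most people would spin long and hard to clear every platelet. Yet in samples like yours, 2000 g or more for 20 minutes gives slightly higher S1P than a moderate spin that removes most platelets. Choose one setting within 1000–2000 g, spin immediately for 10 minutes, and take off the plasma at once.

Results differ between labs, so split several donors' blood between your setting and 2000 g for 20 minutes, measuring platelets and S1P. If many platelets remain, re-spin the separated plasma before freezing (15,000 g, 10 minutes) and compare again. If few remain, keep the moderate spin.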